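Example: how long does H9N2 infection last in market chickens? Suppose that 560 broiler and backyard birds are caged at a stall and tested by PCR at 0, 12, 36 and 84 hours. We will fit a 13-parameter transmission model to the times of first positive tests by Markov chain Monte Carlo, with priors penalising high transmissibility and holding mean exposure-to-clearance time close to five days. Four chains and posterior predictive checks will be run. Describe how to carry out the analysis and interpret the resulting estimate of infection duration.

I'll start by comparing timescales. Observation ends at 84 hours, or 3.5 days, while the assumed infection lasts about five. A bird infected at the stall would typically clear after sampling ends. More fundamentally, a first positive test records onset, so even the clearances that occur are absent from the fitted data.

Could duration enter indirectly, through transmission? Recovery removes infectious birds, but over this window a modest change in recovery can be offset by transmissibility or outside exposure. If spread takes roughly a day, susceptible birds run out before recovery matters much. Five-day and ten-day infections could then give almost identical onset curves, even with 560 birds. Penalising transmissibility only adds another assumption to that trade-off.

I would fit first positives as interval-censored, treating birds positive at entry as left-censored and those never positive as right-censored. After checking the four chains, I would overlay prior and posterior duration, then refit with priors centred on three, five and ten days. Convergence and predictive checks could pass every time.

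I expect an estimate near five days that mainly repeats the prior, so I would report it as an assumption. These data inform how quickly birds become positive. Measuring duration requires repeated swabs until birds turn negative, over roughly two weeks, with culture if infectiousness matters.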